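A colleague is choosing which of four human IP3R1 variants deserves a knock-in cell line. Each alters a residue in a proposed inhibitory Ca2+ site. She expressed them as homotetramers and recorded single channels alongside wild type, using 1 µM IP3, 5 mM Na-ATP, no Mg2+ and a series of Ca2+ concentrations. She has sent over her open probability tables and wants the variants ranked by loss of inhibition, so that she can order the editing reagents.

Most people would fit each falling limb and rank the half-inhibitory Ca2+ concentrations. That could discard the best candidate. Free ATP tunes this receptor's Ca2+ sensitivity with an EC50 near 150 µM, so her solution is saturating, and a defective channel can then shut down just like wild type. Changing IP3 will not expose it.

Hold the order and collect the data that the ranking needs.

1. Record every variant and wild type at 100 µM Na-ATP and 1 µM IP3, without Mg2+. Use a suitable chelator, and recalculate and measure free Ca2+, because ATP now buffers little.
2. Test 0.05, 0.2, 1, 10, 30, 100 and 300 µM Ca2+. Expect a rightward shift, and concentrate replicates where wild type declines.
3. Fit activation and inhibition separately. Favor variants that activate normally but stay more active on the falling limb.
4. Confirm the leaders at 10 µM IP3, keeping her existing tables as the high-ATP comparison.

Masking is documented for only one site, so comparing both ATP levels will show whether it affects these variants.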